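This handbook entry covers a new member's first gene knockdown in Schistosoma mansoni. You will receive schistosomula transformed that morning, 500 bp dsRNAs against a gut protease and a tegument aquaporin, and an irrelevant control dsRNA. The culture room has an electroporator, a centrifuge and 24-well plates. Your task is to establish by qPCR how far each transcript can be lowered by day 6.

Newcomers usually electroporate and then wash, which removes only about half of a tegument transcript and little or none of a gut transcript.

1. Leave out the pulse, because soaking by itself normally gives over 75% knockdown of both.
2. Plate about 400 worms in 1 ml of Basch Medium 169 with 5% serum, which supports survival.
3. Add 30 µg of dsRNA and leave it for six days, because silencing relies on ongoing uptake, probably by swallowing.
4. Initially, include pulsed-and-washed wells and control dsRNA for each treatment, because laboratories disagree about delivery and you should verify the difference.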